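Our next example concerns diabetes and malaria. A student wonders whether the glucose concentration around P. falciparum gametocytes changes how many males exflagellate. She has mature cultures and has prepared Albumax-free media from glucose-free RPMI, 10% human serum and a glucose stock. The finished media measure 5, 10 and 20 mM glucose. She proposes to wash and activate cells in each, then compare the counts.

Should the sugar in her serum worry us? It matters when an experiment needs a condition with almost no glucose. Serum at 10% brings roughly 500 µM, and exflagellation saturates near 300 µM, so a supposedly deprived sample would be fully fed. In that situation you would lower serum to about 0.1%, keeping a trace because serum-free counts are erratic.

But her lowest concentration is 5 mM, more than ten times the saturating level, and she measured it in the finished medium. No sample is meant to be deprived, and the serum's contribution is already counted. She should keep her 10% serum and proceed.

First, she uses one serum pool throughout and matches pH and osmolality across the media, so that these cannot be mistaken for effects of glucose.

Second, she divides a mature culture into equal portions, keeping tubes and media at 37°C to prevent early activation.

Third, she washes each portion three times in its assigned medium, giving all portions the same brief handling and the same final cell density.

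Fourth, she activates each in that medium with 100 µM xanthurenic acid at room temperature. She staggers the starts so that every sample can be read at the same interval.

Fifth, at 20 minutes, she counts exflagellation centres over a fixed area on coded slides. A cell that has merely rounded up is not scored.

Finally, she repeats this with at least three independent cultures, expresses each count relative to the same culture at 5 mM, and reports the ratios with their uncertainty.

If the counts turn out similar, she can say that she detected no effect of brief exposure to higher glucose over this range. That is the ordinary reading, and it answers the question she asked.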